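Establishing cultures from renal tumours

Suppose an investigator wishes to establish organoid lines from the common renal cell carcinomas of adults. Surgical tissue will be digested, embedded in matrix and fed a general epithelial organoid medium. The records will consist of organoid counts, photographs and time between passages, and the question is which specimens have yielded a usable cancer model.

Scoring every thriving culture as a success could count normal kidney as cancer. General media supply R-spondin1 and A83-01, each of which boosts normal kidney organoid growth, although these carcinomas form organoids without them. EGF is different, since almost all the tumour lines require it. Therefore, derive in medium containing EGF and lacking both R-spondin1 and A83-01. After two or three passages, measure a known genetic alteration of the tumour against its level in the original specimen. Suspect normal overgrowth where it has dwindled, and carry forward the cultures that retain it.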